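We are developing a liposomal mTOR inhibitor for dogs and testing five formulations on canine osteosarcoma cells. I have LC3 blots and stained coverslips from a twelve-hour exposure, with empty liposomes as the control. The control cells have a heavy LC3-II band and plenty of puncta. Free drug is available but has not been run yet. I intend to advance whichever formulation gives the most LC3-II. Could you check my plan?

Ranking by the strongest band could put your worst formulation first. The heavy baseline suggests brisk autophagy, and in such cells delivered drug may accelerate autophagosome disposal enough to deplete LC3-II. A formulation that releases nothing would leave the band strong. The evidence comes from limited work in kidney cancer cells, so test it in yours.

Begin with free drug against its solvent at your dose and time, in three independent experiments with matched medium and density. That tells you which way success points and roughly how far.

Next, run free drug, each formulation and the controls with and without chloroquine, watching for cell death. If free drug depletes LC3-II and puncta, favour formulations that do likewise, but only when chloroquine stops the loss. Otherwise you may be seeing reduced formation or dying cells. To look for increased formation, compare the drug-plus-chloroquine band with chloroquine alone, because the punctate percentage saturates.

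Finally, confirm loss of phospho-S6 without chloroquine, and rank the successful formulations by a dilution series on that readout.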